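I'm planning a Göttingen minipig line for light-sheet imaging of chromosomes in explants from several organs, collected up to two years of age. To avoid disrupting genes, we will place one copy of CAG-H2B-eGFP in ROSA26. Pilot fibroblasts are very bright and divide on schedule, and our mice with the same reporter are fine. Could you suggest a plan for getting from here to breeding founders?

Use a heterozygous IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region instead. Randomly integrated CAG-H2B-eGFP can leave pigs severely ataxic at three to five months despite normal cells and newborns, and despite tolerance in mice. Overexpression is the likely, unproven cause. Your single-copy design is untested, but ROSA26 cannot protect against toxicity from the protein itself. ACTB gives about half the brightness of those random integrants, enough for live chromosome imaging.

Cut with Cas9, sparing the coding sequence, stop codon and polyadenylation signal. Provide a circular donor carrying the EMCV internal ribosome entry site (IRES) and porcine H2B-eGFP between roughly 1 kb arms, without a promoter, added polyadenylation signal, drug marker or intact guide site. Sort fetal fibroblasts around day four and raise single-cell colonies. Verify both junctions and a wild-type allele using primers outside the arms, then clone from evenly labeled colonies.

Test explants on your microscope, and watch how founders and their offspring walk until well past five months before enlarging the herd. Mate carriers only to wild types.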